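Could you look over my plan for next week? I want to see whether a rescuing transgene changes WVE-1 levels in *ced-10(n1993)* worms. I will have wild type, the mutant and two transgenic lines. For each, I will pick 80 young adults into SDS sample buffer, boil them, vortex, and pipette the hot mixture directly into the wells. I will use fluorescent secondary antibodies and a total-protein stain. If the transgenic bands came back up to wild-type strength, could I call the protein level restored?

Go ahead as written, and read the normalized bands as total WVE-1. The preparation that causes trouble with this protein is a detergent-free homogenate cleared by centrifugation. There, *ced-10* mutants lose a larger share to the pellet than wild type does, which exaggerates their real deficit. Your worms go whole into SDS and then onto the gel with no spin. Nothing is discarded, so you have no fractions to account for.

Collect all four strains at the same stage, from at least three independently grown sets of plates. Put each complete set on one gel, and use a short dilution series of wild type to stay within the linear range. Divide each WVE-1 signal by the total-protein stain in its lane, then express it relative to wild type on that blot. Expect the mutant to be lower.

If both transgenic lines reproducibly return to the wild-type level, report that the transgene restores WVE-1 abundance. If they fall in between, report partial restoration, and if they stay with the mutant, report that it does not restore the level.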